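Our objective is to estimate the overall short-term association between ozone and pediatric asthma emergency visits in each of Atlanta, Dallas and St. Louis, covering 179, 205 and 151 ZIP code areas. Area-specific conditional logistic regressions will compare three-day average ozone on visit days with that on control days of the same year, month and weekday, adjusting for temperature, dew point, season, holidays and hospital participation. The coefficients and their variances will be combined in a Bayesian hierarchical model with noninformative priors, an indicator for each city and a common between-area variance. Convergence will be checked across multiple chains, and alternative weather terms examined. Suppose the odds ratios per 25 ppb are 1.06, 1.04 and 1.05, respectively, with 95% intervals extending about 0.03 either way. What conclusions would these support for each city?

Your signal starts as outdoor ozone, becomes a three-day average assigned to a ZIP code area, and is then compared between a child's visit day and control days. What gets left behind first is personal exposure, since much ozone is lost indoors. That would matter for an effect per unit inhaled, but your target is the association with ambient ozone, and errors in assigning it are more likely to weaken that association than create it. Matching then removes stable differences between children, weekday patterns and slow trends. Weather travels along with ozone, but you adjust for it and will check alternative terms.

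Each area's comparisons next become a coefficient and a variance, both of which enter the pooled model, so sparse areas carry suitably little weight. Could one city's signal leak into another through the common between-area variance? The city indicators and noninformative priors give each city its own mean, and areas shrink towards that mean. The shared variance affects only the relative weights of areas and the width of the intervals. To change your conclusions, heterogeneity would have to differ greatly between cities and be substantial relative to sampling error. ZIP-level estimates of such small effects are usually dominated by sampling error, and you average over 151 to 205 areas per city, so I would expect separate variances to change very little.

Your results would therefore support a positive short-term association in all three cities. Per 25 ppb higher three-day ozone, pediatric asthma emergency visits are about 6% higher in Atlanta (95% interval roughly 3–9%), 4% higher in Dallas (1–7%) and 5% higher in St. Louis (2–8%). Dallas is closest to the null, but differences of one or two percentage points are well within the uncertainty and do not support ranking the cities. These are citywide average associations, which individual areas may depart from.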